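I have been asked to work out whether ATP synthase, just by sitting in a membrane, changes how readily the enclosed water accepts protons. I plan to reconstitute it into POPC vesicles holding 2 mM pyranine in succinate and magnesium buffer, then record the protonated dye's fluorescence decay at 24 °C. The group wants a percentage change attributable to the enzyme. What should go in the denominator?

My first thought is the familiar 9 ns⁻¹, but that belongs to dilute dye in water. Pyranine in these vesicles shows an apparent proton-transfer rate of about half that even without protein. I would be crediting the enzyme with a slowdown that was already there.

I need protein-free vesicles, loaded identically. Both preparations will go through Sephadex G-25 after reconstitution, since external dye decays quickly and masks the trapped population. I'll excite at 400 nm, record at 470 nm and fit the initial decay with the instrument response included, letting the rate float from 5 ns⁻¹. The percentage is then 100 × (k with protein − k without)/(k without). Even inactive enzyme may give a small difference.

Why is trapped dye slower? That is unsettled. Contact with the membrane could do it, but so could concentrated dye, magnesium pairing or local pH and buffering. Fitting near our time resolution might also widen the gap. None of these possibilities changes the control I need, so my denominator will be the rate I measure in filtered, protein-free vesicles.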